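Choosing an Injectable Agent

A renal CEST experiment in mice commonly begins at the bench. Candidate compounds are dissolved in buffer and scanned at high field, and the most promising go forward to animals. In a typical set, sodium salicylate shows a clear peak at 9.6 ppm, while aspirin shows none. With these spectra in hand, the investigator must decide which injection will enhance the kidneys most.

The buffer contains no esterases. In an animal, blood and liver enzymes deacetylate aspirin within minutes, exposing the phenolic proton that produces the signal. With activation this quick, delivery can apparently decide the outcome, and injecting salicylate itself need not give the most contrast. Expect aspirin DL-lysine to produce a steeper rise and around triple the renal enhancement.

Therefore, carry both compounds into animals. Prepare each fresh at 300 mM, and confirm that a 100 µL intravenous bolus is tolerated, since this is about 240 mg/kg of aspirin. Record a B0 map, unsaturated references (M0) and baseline images. Inject, then alternate ±9.6 ppm saturation (6 µT, 3 seconds) for 60–70 minutes. From the saturated signal Mz, calculate ST = 1 − Mz(+9.6 ppm)/M0 and subtract its baseline mean. Compare the agents at 30–40 minutes, when both peak, because the first few minutes reveal little difference.

The ratio rests on limited evidence from healthy mouse kidneys, so verify it in a pilot. Aspirin's weaker albumin binding is a possible but untested explanation.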